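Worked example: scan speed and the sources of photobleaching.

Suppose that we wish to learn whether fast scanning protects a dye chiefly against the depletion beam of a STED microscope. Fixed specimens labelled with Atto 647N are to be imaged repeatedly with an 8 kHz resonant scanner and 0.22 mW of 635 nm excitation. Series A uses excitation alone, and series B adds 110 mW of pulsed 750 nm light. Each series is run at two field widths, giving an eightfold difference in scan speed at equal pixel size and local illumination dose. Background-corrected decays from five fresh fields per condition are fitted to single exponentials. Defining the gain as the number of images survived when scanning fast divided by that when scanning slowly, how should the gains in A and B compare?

The gain should be larger in B, with A staying fairly close to one. Faster scanning divides the same dose into shorter visits, so molecules that enter triplet or other dark states can relax before absorbing more light. This matters most when the intense 750 nm beam is there to drive them into destructive higher states.

Might B show a larger gain simply because it bleaches faster overall? The gain is a ratio of decay constants at equal dose, so any factor that accelerates bleaching equally at both speeds cancels. A larger gain requires a larger share of speed-sensitive damage, and would mean that fast scanning chiefly protects against bleaching driven by the depletion beam.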